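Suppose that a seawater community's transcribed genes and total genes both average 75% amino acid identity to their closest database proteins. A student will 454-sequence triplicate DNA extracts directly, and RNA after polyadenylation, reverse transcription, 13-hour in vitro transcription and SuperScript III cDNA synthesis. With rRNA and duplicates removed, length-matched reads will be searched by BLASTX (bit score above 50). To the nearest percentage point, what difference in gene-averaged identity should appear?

Let's follow one message from the extract to the sequencer. Once its cell is lysed, it can no longer be regulated, so all it can do is break, get lost or be miscopied. It first gains a poly(A) tail, which leaves its coding sequence alone. It is then reverse transcribed, and the resulting template spends 13 hours being read by RNA polymerase before the products are copied back into cDNA. The genomic DNA skips all this, so we should ask whether the extra copying makes transcripts look less conserved.

The long incubation sounds dangerous, but each new RNA is made from the original DNA template, so errors don't compound as they do over PCR cycles. Our sequence passes through only about four or five extra copying events. At roughly one error per 10,000 bases each, we get around 0.05% per base. With three bases per codon and about three quarters of substitutions changing the amino acid, that alters roughly 0.1% of residues. Only the 75% that already matched can lose identity, so we lose about 0.08 percentage points. Errors would have to be around six times more frequent to change the rounded answer. The 454 homopolymer errors are more common, but both libraries suffer them.

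While it waits in warm buffer, our RNA may also fragment, and some templates will amplify better than others. Shorter reads need higher identity to clear a bit score of 50, which could matter, but we have matched the lengths. Uneven amplification mostly changes reads per gene, and removing duplicates and averaging by gene largely absorbs that.

We should therefore expect a difference of 0 percentage points, with both libraries at about 75%. The extra enzymatic steps might lower the RNA figure by roughly a tenth of a point, which disappears on rounding.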